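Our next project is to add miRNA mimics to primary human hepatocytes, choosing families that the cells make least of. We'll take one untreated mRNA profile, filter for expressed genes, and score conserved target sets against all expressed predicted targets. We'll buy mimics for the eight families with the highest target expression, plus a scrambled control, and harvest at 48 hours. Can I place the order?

Before you do, look at how the selection treats high output as evidence that a negative regulator is especially rare. Output stops responding once there is too little regulator to matter. Beyond that point, a ranking of different gene sets may mostly sort them by their own baseline expression.

Your eight families would come from that part of the ranking. Many families in the middle are probably also too scarce to repress, and raised sets tend to have longer, GC-poorer 3′UTRs, which may have something to do with their position. You would pass over useful candidates, and might interpret each transfection as supplying a missing miRNA when the cells already make it.

A single profile can suggest which miRNAs are abundant, through their lowered targets. It cannot pick out the rarest, because those with raised targets aren't detectably less abundant than those with unshifted targets.

So hold the order and use the profile only to remove families with lowered targets. Draw candidates from the raised and unshifted groups on equal terms, according to biological interest. Measure them by RT-PCR in untreated hepatocytes, including relatives that share the seed, since even an abundant miRNA can leave no signature. Buy mimics for the eight families that measure lowest.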